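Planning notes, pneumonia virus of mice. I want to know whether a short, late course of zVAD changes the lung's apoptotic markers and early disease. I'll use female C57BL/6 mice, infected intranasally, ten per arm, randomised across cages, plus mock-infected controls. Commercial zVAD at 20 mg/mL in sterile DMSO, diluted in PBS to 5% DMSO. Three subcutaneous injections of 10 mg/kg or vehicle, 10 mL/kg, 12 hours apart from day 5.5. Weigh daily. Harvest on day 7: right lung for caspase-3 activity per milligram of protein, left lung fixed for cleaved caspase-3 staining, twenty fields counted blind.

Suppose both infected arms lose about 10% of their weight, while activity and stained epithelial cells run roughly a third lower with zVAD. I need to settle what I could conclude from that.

If this experiment misled you despite clean controls, the first place I would look is delivery. Vehicle and mock arms cannot show whether zVAD stayed dissolved, survived injection and reached the lung. Your dilution gives 1 mg/mL, which correctly delivers 10 mg/kg, but the compound is poorly water soluble and short-lived. However, failed delivery would make the arms look alike. It would not lower two lung readouts by a third, so that worry is largely answered by your result, although inhibition may be partial.

The opposite possibility is that residual drug inhibits caspase-3 after homogenisation, exaggerating what happened in the animal. That would require appreciable free inhibitor about 12 hours after the last dose and after dilution in lysis buffer, which is unlikely. It also could not explain fewer stained cells in the separately fixed lung. The fall in staining fits inhibition of the upstream caspases that process caspase-3.

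You could therefore conclude that this regimen reduced lung caspase-3 activity and cleaved caspase-3-positive epithelial cells by roughly a third, without a detectable change in weight loss through day 7. Report the weight difference with its confidence interval. Keep the claim to apoptotic markers, since you have not measured total cell death, and to this treatment window. Partial inhibition over the final 36 hours does not establish that apoptosis is irrelevant to the disease, but it does answer the question you set.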